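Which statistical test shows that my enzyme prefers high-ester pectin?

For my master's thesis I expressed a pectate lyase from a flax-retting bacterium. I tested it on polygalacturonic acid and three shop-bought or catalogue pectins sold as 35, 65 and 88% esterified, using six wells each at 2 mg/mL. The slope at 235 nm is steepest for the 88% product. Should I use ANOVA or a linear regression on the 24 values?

Best answer: Neither test can establish that. You have four substrates, regardless of well count, and they probably differ in chain length as well as degree of methylation (DM). Length can be the better predictor of lyase activity, so a chopped-up 88% product could produce your result. Also, 2 mg/mL may be near saturation. Since DM tends to change Km much more than Vmax, a dilute assay might pick another winner.

Start by borrowing a size-exclusion column. Calibrate with pullulans, find each pectin's apparent number-average molecular weight (Mn), and watch for wide or late-eluting peaks. Then determine galacturonic acid (GalA) with a color assay, and measure the methanol and acetate freed by saponification. Divide their moles by moles of GalA and multiply by 100 for your real DM and acetylation (DA).

If you can afford it, do this for around fifteen products, keeping your polygalacturonic acid, doubling up on some DM levels and avoiding rhamnogalacturonans. Collect initial rates side by side, trying 0.5 mg/mL, pH 8 and 1 mM calcium first. Turn the predictors into z-scores, (value − mean)/SD, and fit:

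rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

See whether the DM terms still matter beside Mn. Size effects are only correlations, and your enzyme may have none. DA is the most expendable term, especially under about 4%. Make sure DM and Mn aren't largely interchangeable, and that dropping any one pectin preserves the conclusion. On a small budget, forget the regression and compare products of similar size.

Either way, run dilution series from 2 down to 0.01 mg/mL on three long, size-matched pectins close to 0, 55 and 80% DM. Fit v = Vmax·S/(Km + S), then compare Km and Vmax/Km. If there is no leveling off, give the initial slope alone. Calcium can thicken concentrated pectin, which may explain any drop in rate.

For the thesis, plot rate against your own DM values, write Mn beside each point and put the concentration in the caption. Say "prefers" only when the size-controlled comparison and kinetics point the same way, and mention that methyl distribution was not examined.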